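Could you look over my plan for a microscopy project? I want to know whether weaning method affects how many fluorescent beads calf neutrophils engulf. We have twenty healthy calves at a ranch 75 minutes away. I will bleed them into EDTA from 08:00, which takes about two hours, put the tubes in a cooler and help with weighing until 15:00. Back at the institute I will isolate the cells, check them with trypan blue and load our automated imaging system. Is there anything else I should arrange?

Arrange a driver, because isolation should begin by 11:00. Your first tubes would otherwise wait over eight hours. Chilled bovine neutrophils deteriorate well before then, with roughly a fifth dead or dying by six hours, and switching to citrate tubes will not help. Trypan blue would reassure you falsely, since early apoptotic cells exclude it.

First, subtract 75 minutes of travel, 15 for packing and handover, and a 20-minute margin from three hours. That leaves 70 minutes for bleeding, so sample ten calves on each of two mornings, with a colleague ready at the bench.

Second, put both weaning groups in each batch, alternate them and log every delay. Measured phagocytosis can shift even within three hours.

Third, stain an aliquot with a granulocyte marker, annexin V and propidium iodide, and report double-negative neutrophils as a fraction of all neutrophils.

Finally, rehearse with paired tubes processed at once and at your longest delay, counting how many reach 80% viability. The limit comes from sparse heifer data, so confirm it in your calves.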